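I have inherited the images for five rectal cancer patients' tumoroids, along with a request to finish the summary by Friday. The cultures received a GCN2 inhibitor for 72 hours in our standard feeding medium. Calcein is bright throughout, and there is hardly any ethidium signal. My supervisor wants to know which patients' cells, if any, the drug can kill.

Our recipe includes Y-27632, which can hide core killing, so sensitivity is still undetermined. I'll wash compact spheres and repeat drug and vehicle for three days, each with and without it, checking that withdrawal is harmless. Extra core death only in its absence would reveal masking. Findings vary across labs, so I need my own comparison.

Cores starve themselves, so the medium stays rich. I'll check TP53, which apparently must function for killing. If negatives persist, I'll verify blockade of starvation-induced ATF4. Glutamine restriction stays exploratory, because inhibition might kill or protect.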